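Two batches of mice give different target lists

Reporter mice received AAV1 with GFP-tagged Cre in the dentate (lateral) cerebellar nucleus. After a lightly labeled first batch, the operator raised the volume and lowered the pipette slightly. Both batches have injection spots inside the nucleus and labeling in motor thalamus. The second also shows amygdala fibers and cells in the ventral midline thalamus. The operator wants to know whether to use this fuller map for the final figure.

Check the parabrachial nucleus for direct infection before using either batch. It surrounds the superior cerebellar peduncle, the probable escape route for virus, and larger, deeper injections may reach it while the spot still looks contained. Because minimal Cre switches the reporter fully on, its targets then pass for additional cerebellar ones, potentially throughout a batch.

1. **Locate possible sources.** Work rostrally along the peduncle through all of the ipsilateral parabrachial nucleus, taking care to include the external lateral part. Examine nearby cerebellar, vestibular, and cochlear nuclei as well.

2. **Judge infection by GFP.** The diagnosis depends chiefly on this step, because cerebellar input can legitimately activate the reporter in parabrachial cells. Match imaging settings across those cells, the injection core, and ventrolateral thalamus. Roughly, nuclei as bright as the core indicate infection, and nuclei as weak as the thalamus indicate transfer across a synapse.

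3. **Look downstream.** Flag cells in nucleus reuniens, dense fibers in the ipsilateral central and basomedial amygdala, and, less certainly, suprachiasmatic cells.

4. **Decide which mice stay.** Remove those with substantial parabrachial infection or robustly labeled parabrachial outputs. Slight infection is hard to avoid, so document it and test whether the extra targets rise and fall with it.

5. **Audit the list.** Established targets should predominate, including the contralateral red nucleus, zona incerta, superior colliculus, and motor and intralaminar thalamus. Where conventional tracing shows parabrachial but no dentate input, write "unresolved, possibly leakage." Claim a direct projection only with separate support, such as retrograde labeling.

6. **Account for strays.** Isolated cortical or striatal somata may arise from two synaptic crossings, and area postrema labeling from circulating virus.

7. **Adjust the surgery.** Return to small, dorsal injections, even though some real targets may go unlabeled.

Support for this diagnosis is thin and qualitative, with no proven safe volume or exclusion cutoff. Finding leakage does not disprove a projection, and it has little bearing on independently established targets.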